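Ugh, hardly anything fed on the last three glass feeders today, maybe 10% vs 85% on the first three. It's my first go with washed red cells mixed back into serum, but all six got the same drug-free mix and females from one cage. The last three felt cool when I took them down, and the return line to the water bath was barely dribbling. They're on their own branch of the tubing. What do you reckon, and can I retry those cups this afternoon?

Those three almost certainly got too cold because their branch wasn't circulating. With 85% feeding on the others, your mix is fine.

- Look for a kink or closed clamp, then tilt the feeders with the pump running to release trapped air.
- Briefly pinch the good branch. If flow picks up well, partly clamp it to balance them. Otherwise, flush the slow branch and connectors.
- If it still dribbles, use the working branch.

Yes, retry this afternoon. Remove the fed females and give the rest water but no sugar. Use fresh mix and membranes, and check that each feeder holds about 37°C for ten minutes before offering a 20 to 30 minute feed. Note the extra starvation time if you're following survival.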